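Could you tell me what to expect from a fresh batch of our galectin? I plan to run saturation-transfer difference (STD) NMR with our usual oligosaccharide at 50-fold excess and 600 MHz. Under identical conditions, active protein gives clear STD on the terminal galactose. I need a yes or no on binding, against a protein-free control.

STD requires a visible line as well as contact, and readouts with added requirements can miss real activity. An engineered Gs receptor in mouse hunger neurons, for example, can work without inducing the marker c-fos, for reasons unknown. In STD, a binding residue can broaden to nothing, probably through exchange, which spoils a percentage epitope map.

That may well happen to your internal residues, but it would mislead only if your answer depended on them. You need just one reporting signal, and the terminal galactose is known to provide it. Run the experiment as usual. Expect clear STD there from an active batch and none from the control, and score binding on that difference.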